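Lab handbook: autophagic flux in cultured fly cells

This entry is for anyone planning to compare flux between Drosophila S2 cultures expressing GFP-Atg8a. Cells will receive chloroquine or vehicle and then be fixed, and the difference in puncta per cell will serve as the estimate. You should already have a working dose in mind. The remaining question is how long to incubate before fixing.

Most people would incubate until normal cells accumulate plenty of puncta, which cannot show that the response is all autophagy. In Dictyostelium, the two hours of 1 μM concanamycin B that clearly block flux also mildly alter GFP-Atg8 counts in autophagy-null cells. Fly cells given chloroquine may or may not behave similarly.

1. Pilot several durations in normal and autophagy-null cells sharing your reporter, to reveal autophagy-independent responses.
2. Subtract vehicle counts in independent repeats, to isolate the drug's effect.
3. Choose a duration with measurable normal accumulation and comparatively little change in the null.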